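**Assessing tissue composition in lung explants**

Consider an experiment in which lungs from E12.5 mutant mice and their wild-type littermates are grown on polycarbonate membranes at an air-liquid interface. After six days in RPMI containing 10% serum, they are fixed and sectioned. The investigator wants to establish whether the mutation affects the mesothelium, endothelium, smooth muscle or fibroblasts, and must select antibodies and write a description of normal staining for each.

Define normal staining from wild-type explants cultured for the full six days, and expect that WT1 and ALDH1A2 will not reliably outline the mesothelium. Although both mark this layer in the embryo, they can fail together in control cultures. No surface, including the one exposed to air, can be assumed to retain the pattern. Criteria borrowed from embryonic anatomy may therefore classify healthy explants as defective.

1. **Select candidates.** Begin with EMCN for endothelium, ACTA2 or TAGLN for smooth muscle, and POSTN for fibroblast matrix. KDR can fail even where endothelium persists. S100A4 can identify fibroblasts, but may show only part of its usual pattern.
2. **Include uncultured tissue.** Process E14.5 lung identically and stain it in the same run. If it shows the proper WT1 and ALDH1A2 outline while wild-type explants do not, culture is the likely explanation.
3. **Validate the panel.** Retain a marker only when it labels the expected structures reproducibly in independent wild-type explants.
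4. **Instruct the scorers.** Absent, discontinuous or misplaced mesothelial staining is insufficient evidence of injury, poor handling or a mutant phenotype. Without validation, record this compartment as not assessable and omit surface coverage.
5. **Redesign if the mesothelium is the central question.** Examine uncultured lungs, sample from explantation onward to find out whether the markers hold in shorter cultures, or validate an independent lineage label.
6. **Test the criteria blind.** Should coded wild-type explants score as abnormal, amend the rule or remove the marker responsible.

These expectations rest on limited qualitative evidence. The extent, timing and cause of the changes are unknown, as is whether mesothelial cells disappear or change identity. Other media and culture periods require their own validation, and the caution does not extend to freshly fixed lungs.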